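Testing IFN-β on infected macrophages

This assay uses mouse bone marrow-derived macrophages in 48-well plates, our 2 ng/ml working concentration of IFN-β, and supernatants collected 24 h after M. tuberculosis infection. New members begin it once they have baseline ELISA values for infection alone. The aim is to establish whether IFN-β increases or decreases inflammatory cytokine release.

Most people pick one convenient treatment time and generalize from it. However, IFN-β lowers IL-12p40 and TNF-α when given with the bacteria and can raise them when given 8–12 h earlier.

1. Treat separate wells 12, 8, 4, 2 and 0 h before a shared infection and harvest. This captures both responses while holding infection length constant.
2. Apply one washout policy, so that continued exposure does not differ accidentally between groups.
3. Calculate treated divided by matched untreated infected concentration at every lead. Pooling leads would obscure the crossover.
4. Measure IL-12p40, TNF-α, IL-1β and IL-10. IL-10 rises on either schedule and cannot stand in for the others.
5. Require p40 suppression at 0 h before reporting a reversal, and repeat independently, because the supporting evidence is narrow.
6. Compare percentage changes with and without IL-10 signaling at each lead, because removing it lifts the baseline.
7. Treat interferon receptor deletion as a separate question. Without added IFN-γ, it also lowers p40, so it does not mirror cytokine addition.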